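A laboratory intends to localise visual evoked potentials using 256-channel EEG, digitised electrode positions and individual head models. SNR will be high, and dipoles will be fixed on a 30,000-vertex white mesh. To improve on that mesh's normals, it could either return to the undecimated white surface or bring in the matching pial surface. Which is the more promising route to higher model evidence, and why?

Model answer: One route computes the existing approximation more exactly, while the other permits a different approximation. Greater exactness earns nothing if its effect on the predictions is lost in noise, and it cannot cure a flaw in the underlying assumption.

Undecimated white normals differ from decimated ones by roughly 10°, whatever the recording instrument. In MEG they do not improve evidence, probably because errors under about 15° go undetected. Links from white to pial vertices change orientations by roughly 25° and tend to improve MEG fit. EEG has different sensitivity and depends more on skull conductivity, so it is only a suspicion that the first route would produce an uninformative tie here too.

The pial route is the better bet, subject to calibration. The laboratory should simulate cortical patches with its own head models and SNR, rotate the assumed orientations in increments of about 7°, and identify the angle that costs 3 units of free energy. Candidates with smaller mean rotations promise little. If links clear that threshold, it should build them from surfaces decimated to identical vertex sets, normalise them, recompute lead fields, and adopt them if they beat decimated normals by more than 3 on real recordings.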